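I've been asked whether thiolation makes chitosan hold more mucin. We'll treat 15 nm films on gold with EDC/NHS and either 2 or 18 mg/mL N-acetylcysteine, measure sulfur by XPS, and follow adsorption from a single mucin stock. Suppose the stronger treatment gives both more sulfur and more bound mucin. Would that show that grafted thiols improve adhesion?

Mucin varies notoriously between batches, but one stock serves every sample. The weaker link is using an overall amount to stand for one reaction. Any side process feeding that amount gets counted as success. Microbiologists who estimate polysaccharide from the Congo red lost from a culture liquid can be fooled this way, because the antibiotic gentamicin also takes dye out of solution.

Here the side process is thiol attaching to gold, apparently evicting the adsorbed chitosan when the reagent is plentiful. At 18 mg/mL, sulfur would probably overstate grafting, and I might credit thiolated polymer for mucin sticking to a partly stripped chip.

So I couldn't conclude that yet: high sulfur may mean lost coating. I'll add intermediate doses, including 4 mg/mL, and select on film integrity. Ellipsometric thickness mustn't fall below a buffer-only control, gold should stay around 0.4 atomic percent or less, and there must be no 162 eV thiolate peak. The first two fail before that peak appears, so I need all three. Only surfaces that pass will go into the mucin comparison.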